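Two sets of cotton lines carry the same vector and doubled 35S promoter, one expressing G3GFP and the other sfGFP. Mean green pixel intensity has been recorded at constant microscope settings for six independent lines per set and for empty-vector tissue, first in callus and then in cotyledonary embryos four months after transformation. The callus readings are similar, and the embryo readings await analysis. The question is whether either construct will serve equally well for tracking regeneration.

Compute the background-corrected ratio of G3GFP to sfGFP in embryos, and compare it with that in callus. To see why, approximate the intensity of variant v at stage s as

I(v,s) = B(s) + L × P(s) × T(s) × F(v,s).

Here B is empty-vector background, L the line's insertion effect, P promoter activity, T the tissue's optical contribution, and F the variant's fluorescence per unit of promoter activity.

Subtracting B, averaging over lines and dividing at a matched stage cancels P and T:

R(s) = k × F(G3GFP,s)/F(sfGFP,s),

where k is the ratio of average insertion effects. Because F depends on stage, R(callus) near one does not determine R(embryo). That is why judging by callus fails.

Now take D = R(embryo)/R(callus), which cancels k if insertion effects stay constant. They may not, so require agreement across lines.

Expect D below one, since G3GFP pales while sfGFP stays bright, although no fold difference is established. Bright sfGFP embryos show that doubled 35S remains active, implicating the variant. If both sets dim, investigate P or T.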